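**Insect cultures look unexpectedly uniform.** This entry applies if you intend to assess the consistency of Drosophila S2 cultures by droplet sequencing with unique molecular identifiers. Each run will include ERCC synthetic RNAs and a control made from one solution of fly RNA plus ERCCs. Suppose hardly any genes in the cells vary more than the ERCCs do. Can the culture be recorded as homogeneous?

A quick "homogeneous" verdict could mistake real differences for noise. ERCCs are noisier than the nearly Poisson native genes in some droplet solution controls. Reports from different labs conflict, so examine your fly control.

Using transcript counts k_i and fly totals N_i across n droplets, find M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Poisson sampling gives V/M around 1. If only ERCCs exceed that at comparable counts, remove them and reassess the culture against V = M.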